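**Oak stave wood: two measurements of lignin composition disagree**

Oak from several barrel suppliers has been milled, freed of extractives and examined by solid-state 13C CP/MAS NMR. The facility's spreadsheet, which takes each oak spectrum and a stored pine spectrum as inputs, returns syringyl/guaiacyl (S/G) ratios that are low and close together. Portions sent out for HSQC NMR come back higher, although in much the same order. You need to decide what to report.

Reprocess the oak spectra by fitting peaks whose positions, widths and shapes are identical for every sample. A spreadsheet that needs pine is probably matching it to the oak at 148 ppm and subtracting it to isolate S. This tends to preserve rank while cutting ratios by about half and narrowing their spread. The likely culprit is pine's own 153 ppm shoulder, which hardwood G lignin does not match, so that real S intensity gets subtracted.

**Build the model.** Assign S carbons 3 and 5 to a line at 153 ppm, and G carbons 3 and 4 to lines at 148.5 and 146.5 ppm. Include overlapping signals on either side. Use pseudo-Voigt profiles, initially 90% Gaussian. The best starting positions and widths come from two-dimensional carbon correlation spectra of 13C-enriched wood. Failing that, estimate widths from the pine and the oak richest in S, although this shortcut is untested.

**Fit the batch.** Refine the model on one representative oak, keeping centers within about 0.1 ppm of established values and adjusting widths and shapes only a little. Then freeze everything except amplitudes and fit every stave. Divide the 153 ppm area by the sum of the 148.5 and 146.5 ppm areas. No correction for carbon count is needed.

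**Test its stability.** Make about seven complete passes with different starting conditions, spanning 90% to 10% Gaussian, and quote the mean and standard deviation. Expect a deviation near 0.1–0.2, which reflects only the sensitivity of the fit.

**Confirm the repair.** Experience is mixed across laboratories, and oak is an extension from poplar. Examine residuals at both ends of your range and compare the new values with your HSQC results. Agreement is encouraging without being proof, since HSQC is semi-quantitative.

**If a gap remains, check acquisition.** Equal S and G response is reasonable at a 50 MHz carbon frequency, about 7 kHz spinning and a 2 ms ramped contact. At higher fields or speeds, verify it or use multiCP. Do not calibrate against thioacidolysis, which sees only ether-linked units and tends to read high.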